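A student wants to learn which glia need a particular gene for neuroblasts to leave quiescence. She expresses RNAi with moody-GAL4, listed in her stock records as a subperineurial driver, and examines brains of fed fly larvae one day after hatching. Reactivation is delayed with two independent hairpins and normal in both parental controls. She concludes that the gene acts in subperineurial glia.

**Question 1. What do her results establish?**

They establish a requirement in moody-GAL4-expressing cells. In brains of this age, those include most subperineurial glia and nearly half of neuropil glia, so either population or both could be responsible. Her controls cannot distinguish these possibilities, because both hairpins depend on the same driver.

**Question 2. How should she find out which cells she targeted?**

She should cross the driver to UAS-histone-RFP, stain for Repo and image whole hemispheres under her assay's age, diet and temperature. After classifying each glial nucleus by position and morphology without viewing RFP, she calculates two fractions. Coverage is a subtype's labeled nuclei divided by its total nuclei. Specificity is labeled subperineurial nuclei divided by all labeled nuclei. Her own counts matter because the expected proportions rest on limited evidence.

**Question 3. What would justify her original conclusion?**

She could block the driver in neuropil glia with GAL80, confirm that they lose the reporter, and repeat the knockdown. A persisting delay would support a subperineurial requirement. Until then, she should name both populations.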